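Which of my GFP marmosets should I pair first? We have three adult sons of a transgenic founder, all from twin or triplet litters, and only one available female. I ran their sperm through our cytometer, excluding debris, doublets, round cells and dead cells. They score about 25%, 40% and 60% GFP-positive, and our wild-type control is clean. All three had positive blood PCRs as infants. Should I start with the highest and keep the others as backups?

Don't rank them yet, because any of them could be a non-carrier. Marmoset littermates exchange blood stem cells before birth, so those infant PCRs may have detected a sibling's transgene. A non-carrier can even have roughly a third of his carefully gated sperm score positive, with no detectable transgene in their DNA. Evidence for this sperm effect is thin and gives no safe cutoff, so check each male directly.

1. Run transgene PCR on sperm DNA beside known positive and negative samples.
2. Grow skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood-derived cells. Run transgene PCR with a host-gene control.
3. Confirm depletion by processing skin from a female with a male littermate. Her treated culture should lack SRY.

Pair a male whose sperm and fibroblasts are both positive. If both are negative, expect no transmission. Repeat weak or conflicting tests with purified sperm, since semen can contain immune cells.

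A confirmed son with one hemizygous insertion should pass it to half his offspring, whatever his cytometer score.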